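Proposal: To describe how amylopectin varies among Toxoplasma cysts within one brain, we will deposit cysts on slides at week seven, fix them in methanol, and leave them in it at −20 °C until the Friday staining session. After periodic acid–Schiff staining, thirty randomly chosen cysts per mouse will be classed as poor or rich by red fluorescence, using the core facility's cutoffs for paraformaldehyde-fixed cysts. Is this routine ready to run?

Review: The categories depend on absolute brightness, yet their boundaries come from material processed differently. If processing moves the whole distribution, specimens cross those boundaries without any change in composition. Treating all your own samples consistently won't expose the shift, because they all move together.

Here the shift is downward, since cysts fixed and stored in methanol fluoresce more weakly than those fixed in paraformaldehyde and kept in buffer. Neither the mechanism nor the size of the loss is established. A trend across infection would still be visible, but you want proportions in each class, and you would overcount the amylopectin-poor cysts.

Please revise the preservation step before starting. Although alcohol has a good reputation for retaining glycogen, these granules are insoluble in water and can wait for Friday in buffer. The paragraph should say that deposited cysts will be fixed in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes and stored in PBS at 4 °C. Check the facility's cutoffs against histograms from those slides, and then use the same cutoffs and fixation for every mouse.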